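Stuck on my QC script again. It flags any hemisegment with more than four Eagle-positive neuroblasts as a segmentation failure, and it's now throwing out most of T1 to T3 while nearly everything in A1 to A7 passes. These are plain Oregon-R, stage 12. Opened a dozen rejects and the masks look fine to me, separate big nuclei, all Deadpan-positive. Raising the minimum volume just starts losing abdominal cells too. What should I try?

Change the QC rule, because your segmentation is probably right. At stage 12, T1 to T3 have five Eagle-positive neuroblasts per hemisegment. The limit of four comes from the classic list (NB2-4, NB3-3, NB6-4 and NB7-3), which misses a thoracic cell provisionally called NB3-4. Expect four in A1 to A7, or three if you exclude NB6-4, which there divides early into glia.

Put the minimum volume back where it was. Allow five in the thorax and four in the abdomen, and flag anything higher, or a thoracic count below five, for review. How often all five are detectable is uncertain, so hand-count about 20 to 30 hemisegments per region across several embryos, including passes and rejects, without looking at the script's answer. Set separate ranges from those counts, for stage 12 only, as thoracic counts fall later. Base actual rejection on mask quality, such as implausible volume, poor shape or truncation at the stack edge, so that you aren't filtering on the thing you're measuring.

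To check the explanation quickly, plot the rejected nuclei relative to the midline and segment boundary. You should see two cells side by side in row three, where the abdomen has only NB3-3. If the extra is a smaller cell touching a neuroblast, it may be a newborn daughter that still holds Deadpan, which nuclear Prospero will help exclude. If six in one hemisegment goes with four next door, fix the boundary assignment, ideally using Engrailed. Also scroll through a few in z to confirm that the Eagle signal is inside each nucleus and isn't spilling over from adjacent progeny.

You don't need to name the cells to fix the script, but if identity matters later, add Msh, because NB3-4 sits where you'd expect NB3-3. NB3-4 is Msh-positive, while thoracic NB3-3 is its Msh-negative, Ems-positive lateral neighbour. Engrailed marks NB6-4 and NB7-3. Rerun everything already processed, because the thoracic hemisegments that passed are a biased sample and may be the very ones where the script missed or merged a cell.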